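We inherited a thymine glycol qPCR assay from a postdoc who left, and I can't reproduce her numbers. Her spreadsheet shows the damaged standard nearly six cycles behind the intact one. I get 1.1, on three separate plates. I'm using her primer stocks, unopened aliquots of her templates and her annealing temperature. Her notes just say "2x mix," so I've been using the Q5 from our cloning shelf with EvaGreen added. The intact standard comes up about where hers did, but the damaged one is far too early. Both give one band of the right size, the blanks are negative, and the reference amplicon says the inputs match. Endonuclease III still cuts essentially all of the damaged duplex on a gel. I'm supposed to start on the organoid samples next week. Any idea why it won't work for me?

The Q5 is my main suspect. Her "2x mix" was probably an ordinary Taq-based qPCR mix, and a proofreading polymerase can shrink the gap in this kind of assay to about one cycle. Borrow a hot-start Taq SYBR mix with no proofreading enzyme blended in and try that first.

Align her primers against both strands. I'd expect one to cover the thymine glycol and end one base past it. Taq extends that end poorly, much as it would a mismatch, so the damaged standard comes up late. Q5 probably trims the primer back and then copies through the lesion. You'd still get one clean band, matching inputs and a normal intact standard.

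One cycle is also what you'd expect if the damaged strand were blocked while its undamaged partner amplified normally. To get six cycles with a lesion in only one strand, she must have excluded that partner somehow. If she used a deliberate mismatch at a primer's 3′ end, Q5 would trim that off too.

The other possibility is an unrecorded step, most likely Endonuclease III digestion before the PCR. Your gel shows that the lesion is there, but an uncut lesion can be bypassed, while a cut strand can't be copied through.

One plate should separate these. Run both standards in Q5 and Taq, each with and without digestion, in triplicate. Keep her annealing temperature and use the Taq mix's recommended activation step. If Taq alone restores the gap, it was the mix. If the gap needs digestion, add that to the protocol. If everything stays near one cycle, the partner strand is probably still amplifying, so look for a missing strand-selection step, such as an exonuclease treatment or single-primer extension. Purchasing records should identify her mix, and her instrument run files will have the exact cycling program.

Before using the organoids, run 0, 10, 25, 50 and 100% intact mixtures at constant total input, including a set spiked into your sample background. If the selectivity depends on a primer placed over the lesion or an engineered mismatch, it will work for that substrate in cells or extracts but won't carry over to random damage in genomic DNA.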